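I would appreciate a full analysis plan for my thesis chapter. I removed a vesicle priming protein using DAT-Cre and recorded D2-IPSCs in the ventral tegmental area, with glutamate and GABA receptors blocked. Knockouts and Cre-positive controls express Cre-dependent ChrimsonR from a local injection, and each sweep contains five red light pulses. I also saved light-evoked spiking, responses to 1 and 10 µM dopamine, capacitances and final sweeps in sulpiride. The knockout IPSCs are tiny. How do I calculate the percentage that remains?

Most people would first divide the mean knockout amplitude by the mean control amplitude, and for your recordings that is correct.

The calculation goes wrong when a stimulating electrode evokes the IPSC. Norepinephrine axons then fire as well, and their D2 input, untouched by the deletion, can account for roughly half of a small residual. Such experiments need a comparison in UK14,304, with idazoxan to show reversibility. You drove release through ChrimsonR under DAT-Cre control, which selects dopamine neurons. Those extra drug applications are unnecessary, and you can work through your existing files as follows.

1. Set limits for series resistance and baseline drift, and apply them without looking at genotype. Leave out the first five minutes after break-in.
2. Check that light intensity and pulse timing matched between groups, and that cells followed the flashes equally well. Weaker excitation could otherwise resemble a release defect.
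3. Measure each peak from its prestimulus baseline, using the same time window throughout, and average three stable sweeps per cell. Keep healthy cells with no visible response, since dropping them would inflate the knockout mean.
4. Verify that sulpiride eliminated the current, particularly in knockouts, where a small artifact would matter most.
5. Combine cells into one value per mouse, then average those values for each genotype.
6. Compute percentage remaining = 100 × knockout mean / control mean.
7. Resample mice with replacement within each genotype, recompute the percentage several thousand times, and take the 2.5th and 97.5th percentiles as your interval.
8. Divide the currents produced by 1 and 10 µM dopamine by capacitance and compare groups. Similar values support a defect in release over one in detecting dopamine.

In the chapter, call this the remaining light-evoked D2 transmission, because current may not be proportional to the amount released. A surviving response could also reflect priming protein that has not yet disappeared.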